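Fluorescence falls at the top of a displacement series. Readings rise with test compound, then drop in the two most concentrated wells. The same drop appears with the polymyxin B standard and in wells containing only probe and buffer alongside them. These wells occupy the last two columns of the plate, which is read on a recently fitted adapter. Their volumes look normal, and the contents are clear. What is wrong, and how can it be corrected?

The new adapter is the most likely cause. It is probably shading the last two columns or holding that end of the plate out of position. The probe-only wells contain no test compound or LPS, so their drop cannot be explained by compound quenching or aggregation.

The quickest check is to turn the plate through 180 degrees and read it again, remembering that the well order is now reversed. If the affected wells recover and those now at the far end fall, the fault lies in the reading position. Then fill a plate with one probe solution at your usual volume to map the problem. Wells should agree within about 5%, with no trend across the columns.

Check that the adapter is the right one for the reader and plate, faces the correct way, and sits flat with no lip or clip overlapping the wells. Next, confirm that the software's plate definition matches the plate and allows for the adapter's height, since incorrect well spacing can produce an error that grows across the plate. Reoptimize the read height and repeat the uniform plate. If the drop persists, refit the old holder if you can and ask for the carrier alignment to be checked.

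If the low readings instead stay with the same wells after rotation, those wells probably received less probe, which can happen without any change in total volume. Prepare one probe and LPS master mix with about 20% extra, dispense it and the probe-only controls in the opposite direction, and use a fresh plate.

Until it is fixed, use only the columns that read evenly, or another reader. Repeat the affected series rather than applying a correction factor, because the top concentrations define the plateau and influence the fitted potency. Review other plates read since the adapter was fitted, too, and keep probe-only wells at both ends of future plates so that a recurrence is obvious.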